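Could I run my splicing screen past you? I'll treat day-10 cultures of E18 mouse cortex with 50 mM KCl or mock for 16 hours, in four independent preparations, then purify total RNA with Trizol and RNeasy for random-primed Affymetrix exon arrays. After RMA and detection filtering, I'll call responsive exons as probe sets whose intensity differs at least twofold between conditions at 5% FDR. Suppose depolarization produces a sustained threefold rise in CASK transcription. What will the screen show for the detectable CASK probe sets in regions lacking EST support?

They should mostly rise about threefold and be called responsive, along with the known CASK exons, even if splicing hasn't changed at all. Your rule tests each probe set's intensity, and RMA normalises arrays without removing a change in one gene's expression. Array compression may leave some weak probe sets below twofold.

Could the unsupported ones just be array noise? Some might cross-hybridise, but random noise would rarely pass detection filtering and 5% FDR across four preparations. What concerns me more is real signal. Random priming of total RNA captures nuclear pre-mRNA, so probe sets within CASK introns will follow transcription and look like new activity-induced exons.

I'd divide each probe set's signal by the gene-level signal from constitutive exons and test that splicing index. A purely transcriptional rise should then largely cancel. Because intronic RNA can change differently from mature mRNA, I'd confirm any remaining candidates by RT-PCR from the flanking exons on polyadenylated RNA, and sequence the junctions.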